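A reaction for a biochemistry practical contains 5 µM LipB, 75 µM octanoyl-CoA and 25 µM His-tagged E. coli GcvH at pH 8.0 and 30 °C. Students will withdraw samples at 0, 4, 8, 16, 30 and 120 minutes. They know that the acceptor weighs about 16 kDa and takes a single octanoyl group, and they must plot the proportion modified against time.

With one attachment site, every sample contains two populations: a modified fraction f and an apo fraction 1 − f. If migration in SDS depended only on mass, their difference of 126/16,000, about 0.8%, would leave them in one band. That premise fails for small acidic proteins, which bind SDS poorly. Octanoyl-GcvH travels visibly farther than apo-GcvH on 12% SDS-PAGE, and the pair is more distinct than on a 12% native gel. This direction is empirical, and its mechanism remains unsettled.

For a load N and a common staining response k, the lower band therefore has intensity kNf and the upper band has intensity kN(1 − f). Dividing cancels both unknowns and gives f = lower / (upper + lower).

Accordingly, stop each sample in SDS loading buffer at 1× final and run the gel far enough to split a mixture of apo protein and endpoint product. Locate the upper band from apo and no-enzyme controls, omit LipB, and plot f against time. Test the assumed common staining response with known mixtures before treating the curve as quantitative.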